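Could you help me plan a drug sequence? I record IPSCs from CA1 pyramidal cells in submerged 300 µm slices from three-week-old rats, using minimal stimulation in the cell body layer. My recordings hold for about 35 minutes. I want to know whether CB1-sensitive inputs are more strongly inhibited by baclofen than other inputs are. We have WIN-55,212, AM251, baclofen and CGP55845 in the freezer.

Classify each input with a short WIN pulse, wash it out, and then give baclofen. The customary application of 10 minutes or more washes out poorly, and reversing it with AM251 leaves CB1 receptors occupied. You only need a detectable dip, and that can be reversible.

Perfuse at 10-12 ml/min and about 32 °C, with ionotropic glutamate receptors blocked. Stimulate every 10 seconds for a 5-minute baseline. Apply 1 µM WIN for 2 minutes, and stop even if the amplitude is still falling. Expect sensitive inputs to lose roughly 40%, with wide scatter. Average the dip, including failures, and compare it with equally long baseline windows.

Wash for about 5 minutes without antagonist. Proceed only when the mean is stably within its baseline range, and otherwise wash longer or discard the cell. Give 10 µM baclofen for 5 minutes, measure minutes 3-5, and confirm reversal in 5 µM CGP55845.

Evidence for this washout is limited, so keep the flow and pulse length as given and check recovery in your first cells.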